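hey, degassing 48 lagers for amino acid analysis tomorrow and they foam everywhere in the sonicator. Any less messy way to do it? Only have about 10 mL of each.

I'd skip the sonicator and degas a small portion in a big tube, since you need very little beer for amino acids. Pour about 3 mL of each into a 50 mL centrifuge tube and let it reach room temperature. Cap, vortex for 10 seconds, then loosen the cap to vent. Repeat three or four times, until there's no hiss. The headspace contains the foam, and you can shake a whole rack at once.

Spin at about 3,000 g for 5 minutes to collapse the foam and pellet any yeast, then draw from below the surface. It's ready when it sits in a pipette tip without bubbling or dripping. Only then measure your analytical aliquot, add internal standard, and filter or precipitate as usual. Allow about an hour for all 48.

If you'd rather have less handling, leave the same portions loosely capped in the fridge tonight, then warm and vortex them tomorrow to finish the job. That suits filtered or pasteurised lagers best, because live yeast can change the amino acid levels. If you're short of large tubes, 0.5 mL in a 2 mL tube works the same way, with a 2 minute spin at 10,000 g.

For a stubborn foamer, a microlitre or two of 1-octanol knocks the head down, but run a treated blank and standard first. Avoid silicone antifoam if you're using LC-MS, as it contaminates the system. Pouring through fluted filter paper also works, though it soaks up too much of a 10 mL sample to be my choice here.

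Try your foamiest beer first, then treat them all alike and freeze the remainder for repeats. If you're derivatising with AQC or OPA, check that a spare beer and buffer mixture reaches the method's pH, because leftover carbon dioxide and beer acids can lower the yield. Diluting five to tenfold helps, and is often needed anyway to bring proline into range.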